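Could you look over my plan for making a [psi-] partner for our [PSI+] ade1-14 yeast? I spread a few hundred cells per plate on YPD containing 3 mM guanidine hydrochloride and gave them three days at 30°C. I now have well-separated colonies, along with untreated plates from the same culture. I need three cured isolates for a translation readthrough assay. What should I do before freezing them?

Restreak several treated colonies on drug-free YPD beside the untreated parent, and pick red single colonies. Confirm that they stay red, fail to grow without adenine, and grow on glycerol, which excludes petites. Then freeze three independent isolates. If none is cured, repeat the guanidine passage.

The dose would need its own pilot at around 22°C, where 3 mM can stop even wild-type cells from forming colonies, particularly after dilution. Your plates grew at 30°C, where that concentration is well tolerated, so the standard procedure is appropriate.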